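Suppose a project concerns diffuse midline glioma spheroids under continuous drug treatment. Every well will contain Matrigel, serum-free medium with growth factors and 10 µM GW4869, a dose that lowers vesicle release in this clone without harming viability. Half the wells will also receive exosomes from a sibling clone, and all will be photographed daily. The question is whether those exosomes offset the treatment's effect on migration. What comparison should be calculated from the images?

Compare the wells that receive exosomes with those that do not, using the two groups already planned. This follows from what contributes to each measurement.

1. The area covered by migrating cells depends partly on the spheroid's initial size. For each spheroid on each day, therefore, calculate M = migrated area / starting area.

2. M also reflects the drug. GW4869 reduces exosome release and slows these cells within two to three days. Keep it present throughout, with equal DMSO in all wells, so that both groups share this contribution.

3. The remaining planned difference is the preparation. Supply it at 10 µg of protein per mL, adding it again every one to two days, and give the other wells an equal volume of its buffer.

4. Subtracting the group means on a given day then isolates its effect: gain = mean M with drug and exosomes − mean M with drug alone. Estimate the uncertainty of that gain from independent repeats.

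5. A gain clearly above zero means that the preparation offsets some of the slowing. Recovery in this system is partial, so the cells need not return to their untreated pace for the answer to be yes.

A two-group design can mislead when the recipients are untreated. Sibling exosomes then produce no detectable change in diffuse midline glioma migration, although the same concentration partly restores migration under GW4869. Someone with only untreated wells would need to add the inhibited pair before calling a preparation inactive.

Here every well already contains the inhibitor, so the plan is itself an add-back experiment. Its conclusion applies to inhibited cells, and those are precisely the cells that the project asks about. Keep the plate as designed and report the gain over drug alone.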